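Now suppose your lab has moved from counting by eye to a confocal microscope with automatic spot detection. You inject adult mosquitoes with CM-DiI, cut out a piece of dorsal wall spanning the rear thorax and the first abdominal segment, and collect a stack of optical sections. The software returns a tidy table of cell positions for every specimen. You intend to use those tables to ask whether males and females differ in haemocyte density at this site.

The software can only count cells that stand out from their surroundings, and your scissors have changed the surroundings. Severed flight muscle incorporates CM-DiI, so haemocytes now lie against fibres carrying the same dye. Optical sectioning reduces blur from other planes, but it does not restore the label's selectivity. Raise the threshold to exclude muscle and you discard real cells as well.

So acquire the stack before anything is cut. Take the labelled, cold-anaesthetised mosquito, secure it whole with its dorsal surface towards the lens, and draw the wings aside. Support any coverslip so that it cannot press on the thorax. Scan promptly through the cuticle, and run detection within the same anatomical limits in every animal, verifying nuclei where possible.

How much does this matter on your instrument? You will have to measure that. Dissect some of the scanned individuals, scan again, and calculate before minus after, watching for fibres that have lit up. Finally, inspect visibility in both sexes, because even a confocal can miss cells lying deep or beneath dark cuticle.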